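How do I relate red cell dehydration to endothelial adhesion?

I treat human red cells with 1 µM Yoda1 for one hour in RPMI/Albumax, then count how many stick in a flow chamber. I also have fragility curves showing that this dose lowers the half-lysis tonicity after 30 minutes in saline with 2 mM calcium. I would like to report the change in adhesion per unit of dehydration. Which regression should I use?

Dehydration at that dose takes about 6 hours to become detectable in RPMI/Albumax, with fragility matching vehicle through roughly 3 hours. Your saline curves therefore cannot describe the cells you perfused, and any one-hour adhesion effect may have another cause.

Measure adhesion and fragility from the same cultures at 1, 3, 6 and 24 hours, keeping the 30-minute saline treatment as a positive control. Subtract donor-matched vehicle values, then regress adhesion changes on half-lysis tonicity changes, accounting for donor. The delay rests on limited evidence, so confirm it with pellet water measurements.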